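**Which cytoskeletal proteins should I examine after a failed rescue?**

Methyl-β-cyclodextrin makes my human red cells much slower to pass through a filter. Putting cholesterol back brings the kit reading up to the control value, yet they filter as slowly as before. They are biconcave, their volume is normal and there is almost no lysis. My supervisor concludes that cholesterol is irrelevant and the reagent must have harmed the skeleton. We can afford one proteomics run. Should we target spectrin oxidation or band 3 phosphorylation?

**Best answer**

Hold on to the money, because you have not yet ruled out cholesterol. Your kit reports how much is present. Cyclodextrin also wipes out small cholesterol-rich patches along the cell's curved edge, and these can remain absent after the amount is corrected. Such cells may look biconcave and filter as badly as yours.

Repeat your three conditions on one fresh donation at a time, as cold storage also removes these domains.

1. Verify on washed-cell extracts that cholesterol falls and returns without exceeding control.
2. Make up the mCherry-tagged D4 cholesterol probe in medium with albumin at 1 mg/mL, and pellet aggregates for 10 minutes at 20,000 g. Skip filipin, which deforms the cells.
3. Incubate unfixed, suspended cells with 0.55 µM probe at 20 °C for 25 minutes, then rinse gently.
4. Settle them on poly-L-lysine for four minutes, replace the medium, wait four minutes for spreading, and go straight to the confocal. Treat every sample identically.
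5. Reveal the central, sphingomyelin-rich domains in another attached aliquot with 15 minutes of 0.75 µM BODIPY-sphingomyelin.
6. Score the number of edge and central domains on each cell face. This is the decisive step, since a bright cell may have no domains. Cross-check locations on unspread cells in an uncoated chamber.
7. Divide edge domains by total domains. Compare this fraction, the counts and the content with untreated values, using limits chosen beforehand from control scatter. No established cutoff exists.

Controls should have edge domains and depleted cells should lose them. If they stay missing after add-back, your rescue was incomplete, and its failure does not demonstrate skeletal damage. Try other loading conditions and image again. If everything returns and filtration remains slow, proteomics becomes a better bet.

This rests on limited room-temperature work with a single loading regimen. Domains are fewer at body temperature, the probe could influence where they sit, and nobody should treat their absence as proof of what stiffened your cells.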